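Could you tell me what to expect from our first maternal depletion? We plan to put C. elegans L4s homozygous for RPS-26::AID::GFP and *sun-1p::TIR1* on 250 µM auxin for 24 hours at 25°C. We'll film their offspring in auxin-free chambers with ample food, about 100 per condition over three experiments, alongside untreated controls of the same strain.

You're counting on a treatment in the parent to show up in the offspring, and a tool's tissue label alone can't promise that. Such plans fail when the chosen tool leaves the later stage untouched. For this protein, that happens with *gld-1p*, which doesn't lower hatchling levels even at 1 mM, for reasons unknown.

Your strain, though, carries *sun-1p*, which acts in the germline and early embryo and works under exactly your conditions. Go ahead as written. Expect about 12% less fluorescence per body area at hatching, and slower growth over roughly 2.5-6 hours afterwards. Both should largely return to control values during L1.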